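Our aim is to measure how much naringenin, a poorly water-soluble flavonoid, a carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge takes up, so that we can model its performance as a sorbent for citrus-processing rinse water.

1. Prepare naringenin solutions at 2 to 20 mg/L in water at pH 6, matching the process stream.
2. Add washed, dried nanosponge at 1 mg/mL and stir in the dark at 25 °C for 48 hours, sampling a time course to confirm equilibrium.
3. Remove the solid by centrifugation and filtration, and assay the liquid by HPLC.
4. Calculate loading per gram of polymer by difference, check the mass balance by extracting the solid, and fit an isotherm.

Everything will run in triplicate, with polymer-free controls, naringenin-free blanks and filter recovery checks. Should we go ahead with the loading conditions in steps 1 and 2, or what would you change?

The ratio of polymer to naringenin decides whether a measurement by difference will work, so I checked that first. At 2 to 20 mg/L, naringenin is about 7 to 74 µM. If cyclodextrin makes up most of the polymer, 1 mg/mL supplies roughly 500 µM of cavities, though some will be inaccessible. With a binding constant of the order of a thousand per molar, I would expect a substantial fraction to be removed and plenty to remain for HPLC. Much more polymer would bring diminishing removal and a smaller residual to measure, while much less would leave a small difference between two similar numbers.

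That excess of cavities also means the isotherm may be nearly linear, leaving the maximum capacity poorly defined. I could be tempted to push the concentration higher, but dissolved naringenin stops rising at its solubility limit, and crystals collected with the polymer would then look like uptake. The chosen range matches the process stream, so its slope is what the sorbent model needs. Any precipitation at 20 mg/L would show up as a loss in the polymer-free controls.

Next I wonder whether 48 hours is too long. Carbonate links can hydrolyse, releasing soluble cyclodextrin that would hold naringenin in the liquid and make uptake fall after an early peak. At pH 6 and 25 °C, however, I expect hydrolysis to be slow. Washing the polymer should have removed existing soluble fragments, and the time course would reveal a decline. Naringenin itself is mostly neutral at this pH and should be reasonably stable in the dark.

The remaining ways to mistake loss for sorption are already covered. The recovery checks address binding to filters, the blanks address interfering leachates, and extracting the solid tests whether the missing compound is really there. An organic cosolvent or an excess of solid drug might suit preparing a loaded formulation, but either would take this experiment away from the conditions in rinse water.

I am confident that the loading conditions suit the aim, and I would go ahead with steps 1 and 2 as written.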